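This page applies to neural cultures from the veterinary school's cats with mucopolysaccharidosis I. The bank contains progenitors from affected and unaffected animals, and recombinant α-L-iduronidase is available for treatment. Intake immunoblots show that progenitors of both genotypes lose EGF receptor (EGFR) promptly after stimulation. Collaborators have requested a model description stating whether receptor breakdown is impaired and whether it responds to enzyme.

1. Differentiate the cells first, since storage defects may surface only in neurons.
2. Assay the raft-dependent receptor CAR alongside EGFR. Diseased neurons can clear EGFR yet need replacement enzyme to clear CAR.
3. Stimulate unaffected, affected and treated cultures, using canine adenovirus type 2 fiber knob for CAR and EGF for EGFR, to test both defect and rescue.
4. Report each receptor's actin-normalized percentage remaining, because neither predicts the other.
5. Verify CAR loss in unaffected neurons, because this approach rests on sparse human evidence from a related disease.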